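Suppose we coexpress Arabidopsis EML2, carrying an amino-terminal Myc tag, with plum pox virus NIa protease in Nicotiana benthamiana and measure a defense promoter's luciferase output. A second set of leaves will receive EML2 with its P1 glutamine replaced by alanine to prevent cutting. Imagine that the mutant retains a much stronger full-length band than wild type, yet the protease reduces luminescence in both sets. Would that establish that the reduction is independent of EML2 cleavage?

The only evidence of resistance here is a surviving full-length band. EML2 with this substitution is still cut by plum pox protease in leaves, less efficiently than wild type, so the result would not establish independence. The test you need follows from how the bands form.

First, intact protein reflects synthesis minus ordinary turnover and cleavage. Continuing synthesis can maintain a strong band while some molecules are cut, and those molecules might suffice to change the reporter. You must therefore look for fragments.

Second, a fragment is visible only if it carries a tag and accumulates. One half may barely persist, so add a different tag at the carboxyl terminus.

Third, leaves have their own proteases. To attribute a band to NIa, compare active enzyme with a catalytically inactive version.

Fourth, missing fragments are informative only when conditions allow good cleavage. Include wild type, giving four combinations of substrate and enzyme, all under the reporter assay's conditions.

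The decision rule follows. A mutant with no fragments beside well-cleaved wild type can stay. A mutant with fragments of about wild-type size, present only with active enzyme, has failed. Expect failure here.

The first replacement to try has alanine at both P2 and P1, the two positions before the cut. For EML2, copy the whole construct known to resist turnip mosaic protease: the long isoform with both changes, expressed from pBINplus. The P2 change is the likely reason for its resistance, but the cleavable single mutant also differs in isoform and vector. Putting both mutants in the same isoform and backbone will let you settle that.

Finally, resistance to one NIa enzyme need not extend to another. Repeat the four combinations with the double mutant, its matching wild type and plum pox protease, and return to the luciferase comparison once the control passes.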